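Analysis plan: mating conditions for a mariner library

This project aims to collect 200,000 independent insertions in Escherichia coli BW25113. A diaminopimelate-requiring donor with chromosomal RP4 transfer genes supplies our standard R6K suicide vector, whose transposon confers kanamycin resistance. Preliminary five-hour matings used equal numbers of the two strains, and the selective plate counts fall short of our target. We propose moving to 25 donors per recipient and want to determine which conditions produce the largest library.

The main comparison will be between the present vector and one expressing trbK in recipients. A donor titration alone would leave an important limit in place: without this entry-exclusion gene, cells undergo repeated mating and can die, so more donors may return fewer mutants.

1. We will clone RP4 trbK, with an E. coli promoter and ribosome-binding site, inside the transposon. Any copy on the donor chromosome is of no use to recipients while it stays there. The inserted gene may affect fitness and future RP4 matings. Should neutral insertions be required, we will also evaluate backbone placement, which is unvalidated and should protect only briefly.

2. We will check the vector against the recipient's active defences, removing CRISPR targets and removing or methylating any relevant restriction sites. DNA destroyed on arrival cannot establish exclusion.

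3. Each vector will be used at 1:1, 10:1 and 25:1 in three replicates. Every filter, including donor-free controls, will receive the same number of recipients for five hours. We will not assume a benefit at 25:1, because evidence for editing stops at 10:1.

4. Suspensions will be plated without diaminopimelate to eliminate donors. Plates without kanamycin will give total recipients, and plates with it will give edited recipients.

5. The primary outcome will be edited cells per mating, calculated as colonies × dilution factor × suspension volume ÷ plated volume. The edited proportion will not guide decisions because it ignores killed cells.

6. Survival will be total recipients divided by the donor-free total. We will infer lethal zygosis if it decreases with donor excess and improves with trbK. If the protected strain still suffers losses, we will reduce the ratio or shorten contact.

7. With survival secured, we will vary transposase expression, since trbK by itself might only hold yield steady. The final protocol will be accepted on unique insertion sites, because colony counts include siblings.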